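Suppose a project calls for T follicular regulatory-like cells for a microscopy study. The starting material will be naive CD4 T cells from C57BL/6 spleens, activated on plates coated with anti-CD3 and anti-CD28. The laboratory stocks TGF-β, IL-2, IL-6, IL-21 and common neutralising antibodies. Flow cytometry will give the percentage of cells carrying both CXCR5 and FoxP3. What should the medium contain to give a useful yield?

Give 5 ng/mL TGF-β at the moment of activation, together with anti-IFN-γ and anti-IL-4, and add no other cytokine. Roughly 40% of the cells become CXCR5+FoxP3+ by day 3.5.

Because the desired cell shares features with Tregs and follicular helpers, borrowing their supplements seems sensible. However, added IL-2 suppresses CXCR5, and IL-6 plus IL-21 leaves almost no FoxP3+ cells. Early TGF-β drives both markers, while the culture's own IL-2 supports FoxP3 without shutting off CXCR5. Leave out anti-IL-2 as well, since it lowers overall FoxP3.

Coat flat-bottom 96-well plates with 2 µg/mL each of anti-CD3 and anti-CD28, and seed 4×10⁴ cells in 200 µL per well. Start each blocking antibody at the conventional 10 µg/mL, titrating if necessary. Other cell densities are not established, so scale up by adding wells. Timing matters, as TGF-β given a day late produces FoxP3 with almost no CXCR5.

Stain for CXCR5 and intracellular FoxP3 on day 3.5, gating against a well without TGF-β. When replating for microscopy, keep TGF-β in the medium to maintain CXCR5.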